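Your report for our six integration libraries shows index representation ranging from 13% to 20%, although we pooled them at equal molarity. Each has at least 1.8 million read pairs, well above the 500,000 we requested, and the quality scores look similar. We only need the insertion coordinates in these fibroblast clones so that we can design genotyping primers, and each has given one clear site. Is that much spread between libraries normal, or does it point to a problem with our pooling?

That spread is normal, and your pooling was fine. An even split of six libraries would be 16.7% each, so yours are all within about 22% of the target. Small differences in quantification, pipetting and fragment size routinely produce that much. Every library has more than three times the depth you requested and gives a clear site, so there's no reason to repool or resequence.

You can go ahead with the genotyping primers:

1. Confirm the genome build and vector orientation for each site, then retrieve about 500 bp of sequence on either side.
2. Place one genomic primer on each side, roughly 100 to 300 bp from the insertion, with melting temperatures near 60 °C. Avoid repeats and check specificity with Primer-BLAST.
3. Add an outward-facing vector primer to pair with one of them. Make the junction and unoccupied allele products differ by at least 100 bp so that they separate easily on a gel.
4. Test each clone alongside parental DNA and water, and Sanger sequence the junction product once to confirm the coordinate.

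Expect each clone to give both the junction band and the wild-type band, since the insertion normally occupies only one allele. The exception is a site on the X or Y in a male line, where the wild-type band may be absent.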